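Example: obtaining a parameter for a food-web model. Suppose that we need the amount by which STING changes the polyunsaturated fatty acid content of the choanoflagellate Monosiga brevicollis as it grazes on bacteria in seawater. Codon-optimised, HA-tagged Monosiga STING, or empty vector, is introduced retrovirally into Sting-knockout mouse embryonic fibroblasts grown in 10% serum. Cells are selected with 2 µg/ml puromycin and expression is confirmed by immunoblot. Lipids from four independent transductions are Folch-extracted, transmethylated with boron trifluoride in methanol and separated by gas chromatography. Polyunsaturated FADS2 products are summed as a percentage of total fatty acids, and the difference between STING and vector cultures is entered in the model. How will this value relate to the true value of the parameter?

The parameter is the difference STING makes to fatty acids in Monosiga feeding on bacteria. The measurement is the difference that the same protein makes in a mouse fibroblast feeding on serum. Extraction and chromatography can measure the latter well, but equating the two requires the size of the effect to survive a change of both organism and diet.

The first difficulty is that STING does not make fatty acids itself, so any effect depends on its partners. Here it meets mouse FADS2, mouse elongases and mouse membranes, at 37°C and at an abundance set by a retroviral promoter. Monosiga has its own lipid enzymes and regulation, operating in much cooler seawater. A native interaction could fail in the fibroblast, or an overexpressed membrane protein could disturb desaturation in a way that never occurs naturally. The empty vector and immunoblot distinguish neither case.

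The second difficulty is supply. Serum provides fibroblasts with linoleate and ready-made arachidonate and other polyunsaturates, whereas most bacterial prey provide little or none. A grazer's content therefore depends much more on its own synthesis. Even identical fractional inhibition of a desaturase could produce very different changes in the percentage of total fatty acids. These differences govern the quantity itself, and could readily change it severalfold, abolish it or reverse its sign.

The value consequently has no dependable quantitative relation to the true parameter, and no correction factor can be derived from this experiment. It shows what Monosiga STING can do in mouse cells and should not be entered as the choanoflagellate value. That requires comparing STING-disrupted and control Monosiga, ideally with a rescued line, on the same prey at the relevant temperature, separating or accounting for bacterial lipids and measuring polyunsaturates per cell or unit carbon. Until then, the model should treat the parameter as unknown.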